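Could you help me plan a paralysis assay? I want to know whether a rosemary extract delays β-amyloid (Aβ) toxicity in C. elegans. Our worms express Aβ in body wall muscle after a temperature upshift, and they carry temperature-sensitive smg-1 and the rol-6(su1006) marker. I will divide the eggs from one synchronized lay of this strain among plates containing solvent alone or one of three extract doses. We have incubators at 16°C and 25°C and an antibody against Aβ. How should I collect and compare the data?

You can compare each dose directly with the solvent control. The Roller marker causes trouble when Rollers are compared with a strain marked with intestinal GFP, because Rollers paralyze later with the same Aβ construct and can look protected. All your eggs come from one strain, so every group shares the marker and the standard design is sound.

1. Prepare three plates per condition, with enough eggs to give over 100 worms per condition. Keep the solvent concentration and bacterial food the same throughout, and have someone code the plates.

2. Grow the worms at 16°C to the third larval stage. Confirm that treated and control larvae have reached the same stage, then move all plates to 25°C together.

3. Begin scoring 12 to 18 hours after upshift, using a pilot on solvent plates to choose a start that precedes onset. Count paralyzed worms every two hours with one fixed criterion, such as failure to move the body when prodded.

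4. Plot the fraction not paralyzed against time. Read off T50, the time at which half the worms are paralyzed.

5. For each dose, calculate T50(extract) minus T50(solvent) within the same run. A positive value means that the extract delays paralysis.

6. Perform at least three independent runs, and report the mean difference and its spread across runs.

7. Collect worms from parallel plates about 24 hours after upshift for an immunoblot. Sum the Aβ monomer and oligomer signals over each whole lane and normalize to loading. This shows whether a delay might simply reflect less Aβ.

You need no additional reference strain and no adjustment for rolling. A reproducible delay in this design can be attributed to the treatment.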